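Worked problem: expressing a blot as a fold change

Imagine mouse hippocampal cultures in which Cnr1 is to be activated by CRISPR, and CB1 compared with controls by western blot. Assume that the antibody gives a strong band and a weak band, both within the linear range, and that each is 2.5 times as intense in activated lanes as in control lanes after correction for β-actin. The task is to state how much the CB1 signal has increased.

A hurried answer might add the two increases and claim fivefold, or discard the strong band on the assumption that it never responds. Neither fits these numbers.

The choice of band matters when bands behave differently. That happens with the Immunogenes anti-CB1 antibody in mouse cortical cultures, where activation lifts the weaker 45 kDa band some two- to fivefold and leaves the stronger 33 kDa band without clear change. Because laboratories obtain differing results, users should check the two bands in their own material.

The problem already supplies that information. Both bands change by the same factor, and neither is saturated. If their control intensities are A and B, the summed signal changes by (2.5A + 2.5B) ÷ (A + B) = 2.5, whatever their relative strengths. The strong band alone gives an identical answer, so nothing is hidden or diluted.

Quantify in the usual way. Take the strong band or the sum, divide by β-actin in each lane, and divide by the mean control ratio. Report a 2.5-fold increase in CB1 signal.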